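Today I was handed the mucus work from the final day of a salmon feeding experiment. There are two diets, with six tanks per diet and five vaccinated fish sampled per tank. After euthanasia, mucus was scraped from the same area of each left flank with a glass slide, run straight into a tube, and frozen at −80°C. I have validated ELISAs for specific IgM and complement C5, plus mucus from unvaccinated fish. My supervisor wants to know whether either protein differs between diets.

Most people would clear each sample by centrifugation, run both ELISAs on the same supernatant, and compare the diets. Before doing that, I should consider whether collection could have removed either protein.

That happens when mucus is soaked into a material and spun back out. Absorbents retain proteins selectively: with salmon mucus, wipes tend to lose C5, gauze tends to lose specific IgM, and cotton loses both. Using the same material throughout does not prevent it. With such samples, I would split scraped mucus among candidate materials and a control without absorbent, then choose a material for each protein by its recovery.

These samples, though, went from a glass slide directly into a tube. They never met an absorbent, so there is no such loss to measure. Scraping is hard on skin, but these fish were sampled once, after death. The ordinary approach is right, and I will proceed as follows:

1. I will thaw the samples on ice, note any visible blood, and centrifuge them all identically at 4°C to remove scales and debris.
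2. I will divide each supernatant between the two assays, avoiding repeated freezing and thawing.
3. I will run duplicate wells with both diets balanced across plates, including blanks and a standard or reference dilution curve on each plate.
4. I will start IgM at 1:2 and check that signals exceed the mean for unvaccinated mucus by three standard deviations. If they are generally too weak, I will consider an amplified ELISA.
5. I will read concentrations from the curves, correct for dilution, and rerun anything above range at a higher dilution.
6. I will average the fish within each tank and compare the six tank means per diet, since feed was assigned by tank.

For each protein, I will report the difference between diets with its confidence interval.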